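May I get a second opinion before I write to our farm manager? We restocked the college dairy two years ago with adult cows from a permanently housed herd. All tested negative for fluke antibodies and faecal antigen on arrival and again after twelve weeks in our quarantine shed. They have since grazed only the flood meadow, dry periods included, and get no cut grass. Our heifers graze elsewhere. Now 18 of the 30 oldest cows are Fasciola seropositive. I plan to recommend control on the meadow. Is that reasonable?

Yes, send the recommendation. Positive older cows can mislead when they may have caught fluke as heifers and gone untreated, since lingering infection seems able to maintain antibodies in many of them for years. Your quarantine results exclude that explanation. Twelve weeks was long enough for even an infection acquired just before purchase to register, and the meadow has been their only exposure since. You do not need an age profile or another season of observation to identify it.

Ask the manager to fence off the waterlogged hollows and ditch edges, provide troughs on firm ground, and limit grazing of the wettest parts late in the season. Do not make this conditional on finding snails, which are easily missed.

Have your vet choose a flukicide and timing suitable for dairy cows, with the required milk withdrawal. Take a bulk milk antibody reading now and repeat it periodically, allowing about six months after effective treatment for antibodies to fade. Test the heifers separately, because these results tell you nothing about their fields.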